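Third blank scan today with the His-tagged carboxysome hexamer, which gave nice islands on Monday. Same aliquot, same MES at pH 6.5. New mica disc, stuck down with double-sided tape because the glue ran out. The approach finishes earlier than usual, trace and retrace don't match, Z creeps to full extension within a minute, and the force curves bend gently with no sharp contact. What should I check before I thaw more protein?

My best bet is the taped mica, so leave the protein in the freezer. A disc that flexes or settles on tape gives soft contact and makes Z chase the surface. Remount it on a clean puck with a thin layer of borrowed epoxy, let it cure fully, and cleave until you get one complete sheet, since a half-lifted flake behaves the same way.

Next likeliest is a false engagement caused by a bubble or drifting deflection, which leaves the tip above the surface. Rewet the cantilever with degassed, room-temperature buffer, realign the laser, wait 15 minutes, and approach with a slightly firmer setpoint. A fouled tip comes third, as it explains the soft curves but less of the creep.

The quickest test is a force curve on a bare steel puck or firmly fixed glass, with the same tip in clean MES. Sharp contact and steady Z point to the mica or its mount. If the signal wanders with the tip withdrawn, look for bubbles and reseat the chip. If it is steady but contact stays soft, change the probe.

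Without glue, recleave Monday's disc if you still have it. Once bare mica gives matching trace and retrace, try your current aliquot again. Thaw another only if that stable surface stays empty.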